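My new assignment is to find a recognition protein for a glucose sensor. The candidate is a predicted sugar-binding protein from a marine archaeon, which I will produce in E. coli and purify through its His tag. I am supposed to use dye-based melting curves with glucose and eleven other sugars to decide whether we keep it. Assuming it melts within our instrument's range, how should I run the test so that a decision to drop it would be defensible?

A hasty "no shift, drop it" could throw away a tight binder. Such proteins can look flat after routine purification and then shift by around 10 °C after exhaustive dialysis. That is known from thin evidence, mainly a bacterial arginine-binding protein made in E. coli. For my archaeal sugar binder it is only a risk, but glucose is a common metabolite, so I should check.

First I will run the ordinary screen, with 20 µL of 20–40 µM protein, 2 µL of 5× SYPRO Orange and 2.5 µL of 10–20 mM sugar per well, alongside sugar-free controls. I will hold back plenty of stock.

If it is flat, the essential move is four dialysis steps in a row with strong agitation, followed by the same twelve sugars again. I am tempted to argue that millimolar sugar should stabilise the protein even if it arrived loaded from the host. Normally it should, but carryover is only one possible explanation. Imidazole or nickel might be interfering, and dialysis addresses that too. Four steps promise nothing, but they cost just a few days and some protein. My decision does not depend on the cause, so I need not chase it.

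If the second plate is also flat, I can consider dialysis into 6 M guanidine hydrochloride and two consecutive dialyses to refold. That is not a proven improvement, and I would need to see a cooperative melt before rescreening, or bad folding could fool me.

Anything shifting by more than about 2 °C goes to isothermal titration calorimetry with related sugars. The sensor team needs affinities, and shift sizes will not supply them.

I will keep the candidate if glucose binding is confirmed. If it remains unresponsive after dialysis and any refolding, I will shelve it as unassigned, pending a wider panel.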